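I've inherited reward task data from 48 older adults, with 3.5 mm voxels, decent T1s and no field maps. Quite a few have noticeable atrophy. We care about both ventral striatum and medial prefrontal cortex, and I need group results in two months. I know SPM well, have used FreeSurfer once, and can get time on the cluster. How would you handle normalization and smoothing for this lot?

I'd stay in SPM and build a study-specific DARTEL template, which handles atrophy better than standard normalization. Realign and unwarp, coregister to the T1, then write to MNI at 2 mm without modulation, smoothing 6 mm. For ventral striatum, also extract unsmoothed estimates from individual accumbens masks, using FreeSurfer on the cluster, to limit mixing with CSF.

Check everyone's alignment around the ventricles and signal in ventromedial prefrontal cortex. Dropout is unrecoverable, and SPM's implicit mask can silently exclude both targets, so lower the masking threshold from 0.8 to about 0.3 and add an explicit brain mask.

Try your five most atrophied brains first. If frontal distortion spoils alignment, switch to fMRIPrep with fieldmap-less SyN correction, then smooth and model in SPM.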